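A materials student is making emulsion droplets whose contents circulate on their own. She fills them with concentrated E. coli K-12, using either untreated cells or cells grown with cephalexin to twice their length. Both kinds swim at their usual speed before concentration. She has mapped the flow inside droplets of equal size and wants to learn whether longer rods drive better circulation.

1. What besides length could distinguish the droplets?

Cephalexin elongation can sharply increase clumping by the surface protein Antigen 43. Normal speed before concentration does not rule this out.

2. How can she find out?

She should examine both fillings microscopically at maximum loading, after the longest time spent in a droplet.

3. What should she change if this protein causes clumps?

She should delete its gene, flu, and repeat both conditions at matched volume fraction. The untreated mutant must circulate like its parent, and the elongated mutant must swim normally and remain unclumped.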